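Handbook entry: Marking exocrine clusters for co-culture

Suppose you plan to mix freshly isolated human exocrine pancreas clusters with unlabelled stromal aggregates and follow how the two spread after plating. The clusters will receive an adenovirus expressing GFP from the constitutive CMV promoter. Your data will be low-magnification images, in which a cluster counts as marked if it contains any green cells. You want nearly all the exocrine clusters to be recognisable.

Use the standard three-hour exposure at 37°C.

1. Confirm the vector and the unit being scored. Warm exposure is a disadvantage when fresh human clusters receive Amylase-Cre and floxed-stop GFP adenoviruses overnight and are then plated to trace individual cells. That work is better started at 4°C. Here the promoter is constitutive and whole clusters are scored. Three warm hours already mark nearly all of them, so a cold night is unnecessary.

2. Start on the day of isolation, and gently resuspend the tissue in warm medium. The expectation of nearly complete marking applies to fresh clusters, and gentle handling keeps them intact.

3. Reserve a portion without virus. Pancreatic tissue has some fluorescence of its own, and this portion shows how bright a cluster must be to count as marked.

4. Add the adenovirus to the remainder at the working dose for that stock, under the lab's usual containment. Mix gently so that all clusters are exposed.

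5. Incubate for three hours at 37°C. This is long enough for a readout that needs only some green cells in each cluster.

6. Wash thoroughly before adding the stromal aggregates. Free virus carried into the co-culture could label them too and confuse the two populations.

7. Plate the mixture and culture it at 37°C. Also plate some transduced clusters alone, so that you can count the marked fraction without stromal aggregates in the field.

8. Once GFP has developed, image all wells with the same settings. In the exocrine-only well, divide the number of marked clusters by the total. Report this as a fraction of clusters, because a green cluster may still contain unlabelled cells. For the same reason, do not assume that a single dark cell is stromal.

For routine identification of these clusters, keep to three hours in the warm incubator.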